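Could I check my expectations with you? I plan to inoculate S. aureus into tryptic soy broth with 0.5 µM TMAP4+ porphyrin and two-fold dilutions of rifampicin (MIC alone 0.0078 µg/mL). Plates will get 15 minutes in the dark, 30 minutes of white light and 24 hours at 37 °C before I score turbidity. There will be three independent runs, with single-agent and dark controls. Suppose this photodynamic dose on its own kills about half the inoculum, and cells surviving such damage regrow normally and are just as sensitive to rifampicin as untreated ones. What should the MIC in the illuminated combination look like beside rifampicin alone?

Killing half the inoculum costs the culture just one doubling, roughly half an hour out of 24. Survivors that grow normally will still make the well turbid wherever rifampicin permits growth, and a twofold change in starting density is too small to move the MIC appreciably.

The combination wells do differ from the single-agent controls in allowing the two compounds to interact, so rifampicin might bind or quench the porphyrin. However, 0.0078 µg/mL is about 9.5 nM, against 500 nM porphyrin. Even complete one-to-one binding would occupy only 2% of the photosensitizer, and collisional quenching at that concentration is negligible beside oxygen. Conversely, sequestering half the rifampicin would require a dissociation constant around 0.5 µM or tighter, which is unlikely for this pair in salty, peptide-rich broth. Your dark combination would reveal it anyway.

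One effect that would not cancel against the dark control is photosensitized oxidation of rifampicin, which has an oxidizable hydroquinone. Roughly half the activity would have to disappear to raise the MIC one step. That seems unlikely with a dose this mild, especially as the broth absorbs some of the light and competes for oxidants, and the likely first product, rifampicin quinone, retains antibacterial activity.

Expect the illuminated combination to give the same MIC as rifampicin alone, about 0.0078 µg/mL, with an occasional run one dilution either side. The porphyrin-plus-light wells without antibiotic should be fully turbid. The 50% kill is real, but you would need colony counts immediately after illumination to see it.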